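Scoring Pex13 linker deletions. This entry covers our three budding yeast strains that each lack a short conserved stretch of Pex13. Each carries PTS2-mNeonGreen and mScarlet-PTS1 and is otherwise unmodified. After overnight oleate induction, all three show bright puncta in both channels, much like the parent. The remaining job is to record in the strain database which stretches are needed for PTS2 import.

Enter "no defect detected at native Pex7, role open" for now. Surplus Pex7, the reusable PTS2 carrier, can keep puncta bright despite faulty transport.

1. Put a tetracycline-responsive riboswitch just before the PEX7 start codon in the parent and each mutant, so that you can remove the surplus. Keep native-expression and pex7Δ controls.
2. Induce all strains in oleate medium with 250 µM tetracycline for 16 hours at 30 °C. Immunoblot for a similar, roughly tenfold drop in the riboswitch strains, since unequal levels could mimic a defect.
3. Confirm that the depleted parent still imports, and ease repression otherwise. The tenfold target rests on limited evidence.
4. Compare peroxisome-to-cytosol ratios at both levels. A PTS2 gap appearing after depletion, with PTS1 unaffected, means "required when Pex7 is limiting".
5. Look for trapped Pex7 at native expression, because depletion cannot separate poor entry from poor recycling. Clear lysates at 2,000g, spin at 20,000g, and compare pellet with total. Enrichment in a mutant suggests failed return, provided it needs Pex18/Pex21 and largely survives loss of the PTS1 receptors.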